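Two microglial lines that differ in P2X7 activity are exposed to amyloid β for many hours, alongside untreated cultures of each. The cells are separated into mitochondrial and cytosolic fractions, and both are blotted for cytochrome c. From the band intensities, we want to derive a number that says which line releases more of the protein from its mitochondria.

A cytosolic band records only the released cytochrome c that is still inside the cell at harvest. Microglia appear to export some in microvesicles, with loading dependent on P2X7.

Let M, C and V be the mitochondrial, cytosolic and vesicular amounts per cell. If treatment releases an amount R and a fraction f is exported, then ΔC = (1 − f)R. A line that releases twice as much but exports three quarters shows half the cytosolic gain of a line that exports nothing. Dividing by C + M cannot restore the missing protein.

When the total is conserved, however, ΔM = −R whatever f is. So divide M by a marker unaffected by treatment, such as VDAC, to obtain m. Calculate L = 100 × (1 − m_treated/m_untreated) within each line, and compare the lines by subtracting their L values.

Evidence for export is limited, so test the balance. Whatever the LDH leakage, clear the medium at 800 × g, pellet vesicles at 10,000 × g and blot them. If gains in C and V fall short of the mitochondrial loss, assay the remaining medium and call L net depletion.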